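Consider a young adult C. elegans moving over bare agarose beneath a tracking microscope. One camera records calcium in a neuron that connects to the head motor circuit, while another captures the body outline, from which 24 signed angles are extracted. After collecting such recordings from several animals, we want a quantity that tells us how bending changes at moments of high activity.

Crawling generates an approximately sinusoidal travelling wave. Since sin(ks − ωt) = sin(ks)cos(ωt) − cos(ks)sin(ωt), where s is body position and t is time, two fixed shapes suffice to describe it. PCA on wild-type postures covering travel and turns supplies such a pair, the leading eigenworms e₁ and e₂.

For an angle vector θ, undulation is therefore u = (θ·e₁)e₁ + (θ·e₂)e₂. Turning is the remainder, r = θ − u.

Total bending is then Σ|uᵢ + rᵢ|, which depends on both. Because either mode tends to shrink when the other grows, very different mixtures can give the same total. Signed averaging cancels dorsal against ventral bends, and phase describes timing, so neither reliably recovers the change.

It follows that we need two amplitudes, U = Σ|uᵢ| and T = Σ|rᵢ|, whose sum generally differs from the total. Average each around calcium peaks during forward travel, since reversals and pauses can carry their own signals.

Opposing changes show that activity accompanies a shift between modes, without distinguishing command from feedback. The neural evidence rests on one cell, so check your result across animals, against time-shifted traces and with a calcium-insensitive fluorophore.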